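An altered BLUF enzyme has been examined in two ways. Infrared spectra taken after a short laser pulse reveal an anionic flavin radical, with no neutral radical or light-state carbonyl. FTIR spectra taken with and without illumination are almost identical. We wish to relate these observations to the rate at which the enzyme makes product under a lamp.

The usual inference equates two weak signals with inactivity, but neither signal measures the total active population.

After a pulse, the light-state signal is proportional to the quantum yield Φ. Under photon flux I, molecules with cross-section σ instead activate repeatedly and recover with lifetime τ. Their lit fraction obeys

df/dt = ΦσI(1 − f) − f/τ.

At steady state, f = ΦσI/(ΦσI + 1/τ). Half are therefore lit when ΦσIτ = 1, even if Φ is undetectably small.

Now let a fraction d be permanently lit-like. Total occupancy becomes d + (1 − d)f, whereas difference FTIR reports only (1 − d)f. A large d thus combines weak bands with plentiful active enzyme, and near-normal efficiency remains possible.

Each term suggests a measurement. Probe f by seeking a slight visible red shift under sustained light. Probe d by comparing absolute dark turnover with wild type. Above all, vary substrate under continuous illumination to obtain kcat, KM and kcat/KM. This model is plausible but little tested, so only those rates establish function.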